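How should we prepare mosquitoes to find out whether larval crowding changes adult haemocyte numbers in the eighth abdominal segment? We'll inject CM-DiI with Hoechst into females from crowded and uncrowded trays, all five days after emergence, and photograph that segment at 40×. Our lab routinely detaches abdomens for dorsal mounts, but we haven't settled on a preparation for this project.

Crowding delays development, which might raise fears of an age mismatch, but you are timing from emergence.

Cutting a labelled animal does raise another question, since injured tissue can soak up dye and conceal cells. For that to bias a count, the cells must be near the injury. Flight muscle disrupted by dissection takes up CM-DiI and masks haemocytes in the thorax and first abdominal segment, which is why those are counted through the intact cuticle.

Your field is at the opposite end of the abdomen. Muscle at the cut may well fluoresce, but it cannot cover cells in segment eight, where intact and dissected preparations give similar counts.

Use your routine mounts. Incubate for 20 minutes at 27°C, detach and open the abdomen, lay the dorsal wall flat, and count nucleated, labelled cells within the same segment boundaries in both groups.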